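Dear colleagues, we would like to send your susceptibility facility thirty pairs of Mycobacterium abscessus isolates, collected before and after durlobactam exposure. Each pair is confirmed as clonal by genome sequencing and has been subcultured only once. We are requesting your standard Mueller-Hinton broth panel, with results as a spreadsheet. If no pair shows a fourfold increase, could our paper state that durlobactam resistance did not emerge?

Thank you for the details. Reviewers often worry that resistance is lost during repeated passage, but a single subculture leaves little room for that.

Our concern is that all sixty isolates would be judged in the same culture format. If that format hides a trait, it can hide it in every sample, and a larger collection only makes the false negative more persuasive.

Liquid testing can do this with durlobactam, so your estimate of emergence could be too low. Loss of PonA1 can raise the agar MIC more than sixteenfold while the broth MIC rises twofold or not at all, and other resistant mutants also slip under a fourfold cutoff. The cause is unknown. This is established for 7H9 in laboratory strains, and Mueller-Hinton is untested, which gives us no grounds to consider it safe.

You could state only that broth MICs were unchanged. For the claim you want, please order agar dilution for all thirty pairs. We would use 7H10 with doubling concentrations from 1 to at least 128 mg/L, run each pair beside a susceptible reference, and read at five days. We would independently repeat any rise of fourfold or more, and your statement about emergence should rest on those agar results.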